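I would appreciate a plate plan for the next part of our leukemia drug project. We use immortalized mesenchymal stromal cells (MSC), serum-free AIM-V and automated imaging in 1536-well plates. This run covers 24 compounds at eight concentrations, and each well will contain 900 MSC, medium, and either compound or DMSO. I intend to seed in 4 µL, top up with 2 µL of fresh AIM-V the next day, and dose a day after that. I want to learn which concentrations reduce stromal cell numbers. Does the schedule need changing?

Your wells contain only stromal cells, so the fresh top-up is fine. Healthy MSC layers can develop holes and uncountable clumps when primary leukemia cells are added in fresh serum-free medium. Suspending those cells in MSC-conditioned medium reduces that risk. Stroma alone stays intact, however, and you are adding no leukemia cells. You can follow your usual schedule.

1. Harvest healthy MSC, wash away the growth medium, and suspend them in fresh AIM-V at 225 cells/µL.
2. Dispense 4 µL per well to deliver 900 cells. Keep the suspension mixed, and incubate the plates with good humidity, since such small volumes evaporate readily.
3. The next day, gently add 2 µL of fresh AIM-V without removing anything from the wells.
4. After another 24 hours, confirm that the cells are evenly distributed. Add compounds in minimal volume, with at least three replicate wells per concentration. Match the DMSO concentration throughout, spread vehicle wells across each plate, and include a known cytotoxic control.
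5. After 72 hours of treatment, apply your usual nuclear and viability stains and image the plates. Compare the software's outlines with the raw images in a few control and treated wells.
6. Divide each live MSC count by the mean vehicle count from the same plate, and multiply by 100 to obtain a percentage of control.
7. Plot that percentage against log concentration and fit a dose-response curve. If a compound never halves the count, report that the concentration needed exceeds your highest dose. Repeat the run with an independent culture.

Provided that the vehicle wells are uniform and healthy, read a dose-dependent fall in counts as an effect of the compound on the stroma. It may reflect death, slower growth or lost adhesion, which the images and viability stain can help you distinguish.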